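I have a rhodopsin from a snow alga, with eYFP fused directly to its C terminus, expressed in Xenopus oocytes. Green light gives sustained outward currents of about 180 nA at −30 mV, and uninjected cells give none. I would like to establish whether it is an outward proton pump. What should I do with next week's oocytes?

Keep your construct. Untagged and trafficking-enhanced versions are needed when a direct fusion is silent or barely responds, since a C-terminal tag can suppress activity. Yours already gives clear currents, so go straight to identifying the ion.

Record from −120 to +30 mV. Replace sodium with N-methyl-D-glucamine, then chloride with aspartate, and vary external pH from about 5.6 to 8.8. An outward proton pump's current survives both replacements and stays outward, shrinking at negative voltages and acidic pH. Reversal would suggest a channel and call for rechecking the clone.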